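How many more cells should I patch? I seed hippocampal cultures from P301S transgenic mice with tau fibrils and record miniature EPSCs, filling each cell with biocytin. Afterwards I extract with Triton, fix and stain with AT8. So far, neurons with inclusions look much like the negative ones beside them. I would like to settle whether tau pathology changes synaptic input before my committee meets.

First find out whether your negative cells are really unaffected, by patching unseeded P301S cultures and piloting a stain without extraction. Triton can strip away widespread, seed-induced AT8 signal. If half your controls are equally impaired, you lose half the difference, however many cells you patch.

Fix seeded and unseeded coverslips in 4% paraformaldehyde without detergent, then permeabilise and stain for AT8 and a neuronal marker.

If AT8 separates them, process recorded cells that way. Set provisional somatic, neuritic and puncta thresholds at the unseeded 95th to 99th percentiles. Blind to the recordings, score inclusions, early pathology (above baseline without inclusions) and apparently unaffected cells, then compare within coverslips at several thresholds.

If AT8 is high in both, as can happen with viral overexpression, score inclusions with MC1, pFTAA or extraction and drop the early class.

Include seeded and unseeded wild-type cultures too. Impaired neighbours could mean either missed pathology or network effects. The hidden staining has limited support and findings vary between labs, so verify both staining and function in your preparation.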